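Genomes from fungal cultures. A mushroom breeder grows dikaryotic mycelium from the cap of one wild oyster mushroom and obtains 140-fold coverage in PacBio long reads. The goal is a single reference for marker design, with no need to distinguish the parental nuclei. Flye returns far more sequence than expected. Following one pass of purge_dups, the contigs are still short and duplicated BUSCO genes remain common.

Reads from a dikaryon come from two kinds of nucleus, which an assembler encounters just as it would the haplotypes of a diploid. Similar stretches merge, while dissimilar stretches form alternative paths at which contigs end. Purging can remove an alternative, but only reassembly without its reads lets the contig be rebuilt across the site.

Treat the haplotigs flagged by purge_dups as a read filter. Place the reads on the entire draft with LAST and last-split, set aside those belonging to haplotigs, and rerun Flye on everything else, including unmapped reads. Iterate until nothing more is flagged. Recalibrate the coverage cutoffs at every pass, since resolved regions will now lie near 70-fold.

Next, tabulate N50 and BUSCO scores for all passes. Disqualify any with a clear fall in completeness, and take the one offering the best combination of long contigs and few duplicates, wherever it falls in the series. Confirm that unfiltered reads give mostly full depth, and polish this mosaic of the two nuclei. The approach rests on a few animal genomes sequenced with Nanopore, so measure its benefit against the once-purged assembly.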